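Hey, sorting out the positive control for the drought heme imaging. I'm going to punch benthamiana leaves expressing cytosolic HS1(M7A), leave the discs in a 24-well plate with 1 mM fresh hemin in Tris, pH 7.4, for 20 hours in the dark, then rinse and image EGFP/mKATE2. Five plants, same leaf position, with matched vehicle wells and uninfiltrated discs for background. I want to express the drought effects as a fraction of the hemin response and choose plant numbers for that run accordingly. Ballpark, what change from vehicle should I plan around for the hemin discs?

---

Which way should the ratio move? Bound heme quenches EGFP and largely spares mKATE2, so more cytosolic heme lowers it. A large drop needs two things. The sensor must start with spare capacity, and hemin must reach it.

Is there spare capacity? M7A binds more weakly than the original HS1, so there probably is some. I don't know its resting occupancy in these leaves. Are darkness and wounding a problem? They may shift the baseline, but the vehicle discs share both. Uninfiltrated discs help with autofluorescence.

Will the hemin get in? This is my main doubt. One millimolar sounds overwhelming, but hemin aggregates near neutral pH and sticks to surfaces. The cuticle covers both faces of a disc. Entry should be mostly through the cut rim, with walls and membranes trapping it along the way. Cells can also degrade what arrives. Would twenty hours make up for that? I suspect not in the intact interior, where you would normally image, though results from such soaks are mixed across labs. Rim cells may respond, but injury and deposited pigment make them hard to interpret.

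What does that do to the calculation? The hemin response would reflect delivery more than sensor range. Dividing by a small, noisy number would inflate the drought effects and make them unstable. More plants would not turn it into a saturation reference.

I would plan around almost no change from vehicle, roughly a 0 to 10 percent drop, which five plants may not resolve. That range is my estimate. I am moderately confident that the response will be weak, and less sure of the number. Report drought effects as percent change from watered controls. Size that run from the variation between plants and the smallest effect you care about. If you still want a hemin control, pilot infiltrating it into the leaf against matched vehicle before relying on it.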